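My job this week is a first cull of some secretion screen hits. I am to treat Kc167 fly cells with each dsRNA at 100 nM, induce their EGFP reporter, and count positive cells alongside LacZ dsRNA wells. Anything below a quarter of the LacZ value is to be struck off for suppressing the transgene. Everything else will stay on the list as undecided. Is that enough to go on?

LacZ dsRNA can depress this kind of reporter in fly cells, which would matter if I were clearing hits because they matched it. But I am only rejecting those far beneath it, and the rest remain undecided. If LacZ is low, an unbiased baseline would be higher, so anything under a quarter of LacZ would fail against that too. None of my rejections could be reversed. I'll divide each hit's percent positive by its plate's LacZ mean and strike off those below 0.25, as planned.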